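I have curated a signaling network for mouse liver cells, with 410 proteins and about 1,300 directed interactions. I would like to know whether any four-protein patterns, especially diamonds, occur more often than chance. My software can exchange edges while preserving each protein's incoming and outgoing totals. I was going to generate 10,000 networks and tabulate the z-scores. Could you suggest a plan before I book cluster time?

Book at least four jobs with different seeds. Exchanging edges can leave a job lingering among similar networks, so even 10,000 may yield an impressive z-score that the next job fails to reproduce.

Decide first whether you are testing counts or concentrations, meaning shares of all connected four-protein subgraphs. Software often uses the latter, and the answers can conflict because randomization changes the total. Save both for every network.

Overlay the jobs' histograms and compare means, standard deviations and conclusions. Estimate effective sample size from the N networks and their lag autocorrelations ρ as N/(1 + 2Σρ). Where jobs conflict, lengthen the switching before and between samples. If that fails, leave significance unresolved.

Because the distributions need not be normal, use p = (b + 1)/(N + 1), with b networks reaching your observed value. Its resolution is roughly one over the effective sample size. Use Bonferroni across all patterns, and check whether the winners' counts move together.

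Publish the statistic, settings, fold enrichment, p-values and between-job range. Matching jobs are reassuring, though they cannot prove uniform sampling.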